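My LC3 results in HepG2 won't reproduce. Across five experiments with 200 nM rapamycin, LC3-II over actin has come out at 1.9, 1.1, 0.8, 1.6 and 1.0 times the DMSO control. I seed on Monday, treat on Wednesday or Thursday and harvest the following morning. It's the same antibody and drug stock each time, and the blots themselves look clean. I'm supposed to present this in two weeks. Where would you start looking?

I'd start with the Wednesday versus Thursday treatment. An extra day changes confluence and nutrient depletion, which shifts basal autophagy. Check whether your 1.9 and 1.6 share a treatment day.

- Standardise the culture. Seed counted, well-dispersed cells, treat at 48 hours and 50 to 60% confluence in fresh medium, and fix the harvest time.
- Measure flux. LC3-II is both made and degraded, so induction can look flat, or possibly lower it if basal autophagy is high. Run DMSO and rapamycin with and without 100 nM bafilomycin for the final two hours. Your 0.8 may just be noise, but a repeatable dip that bafilomycin prevents would suggest faster clearance.
- Probe your existing lysates for phospho-S6. If suppression varies, replace the drug stock.

Aim for three independent repeats, including 250 nM Torin 1 if available, since rapamycin is a modest inducer. If the effect remains small, present every point alongside the phospho-S6 result.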